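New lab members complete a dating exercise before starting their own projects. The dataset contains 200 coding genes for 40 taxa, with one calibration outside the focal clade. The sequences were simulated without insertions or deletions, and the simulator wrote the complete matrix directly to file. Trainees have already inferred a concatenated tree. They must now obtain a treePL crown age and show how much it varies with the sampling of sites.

1. Use the matrix as supplied. With real reads and a distant calibration, you would compare alignments and completeness filters, because these can shift relative branch lengths and hence ages. Here, nothing was assembled, homology is known and every taxon passes every filter.
2. Cross-validate smoothing, because it controls how much rates may vary among branches.
3. Estimate branch lengths for each bootstrap replicate and date it, because resampling measures the variation you were asked about.
4. Report the age and ordinary bootstrap interval, naming the calibration and clock model, since the result is conditional on both.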